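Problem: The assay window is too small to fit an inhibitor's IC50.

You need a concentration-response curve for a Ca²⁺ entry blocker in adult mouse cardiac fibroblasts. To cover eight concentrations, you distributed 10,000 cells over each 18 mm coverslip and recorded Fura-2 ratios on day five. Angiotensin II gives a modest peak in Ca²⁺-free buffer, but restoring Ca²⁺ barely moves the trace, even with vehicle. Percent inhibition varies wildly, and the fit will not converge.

The first suspect is low cell density. Your coverslips started at about 40 cells/mm². Within about five days on glass, such sparse fibroblasts become myofibroblast-like, with reduced Ca²⁺ release and sometimes no measurable entry. Constraining the fit or recording more cells cannot give an IC50 when there is no entry to inhibit.

Repeat with the same number of cells confined to a small spot, aiming above about 300 cells/mm². Local density is the attached cell number divided by πd²/4, where d is the spot diameter, so 10,000 cells in a 5 mm spot give about 500 cells/mm².

1. Pre-plate one heart's non-myocyte fraction in a 25 cm² flask with 10% serum, and change the medium after two hours.
2. After 24 hours, trypsinize for about three minutes, wash, count, and resuspend at 1,000 cells/µL.
3. Put 10 µL in the middle of each dry coverslip. Keep the drop no wider than about 6 mm, because this sets the density.
4. Let the cells attach for one to two hours in a humidified incubator without drying, then gently add 1–2 mL of medium.
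5. Replace serum with 0.01% bovine serum albumin at least 24 hours before recording.
6. Image four to six days after isolation. Avoid the patch's thin rim, and draw small regions inside cells that touch.

Before running the curve, count nuclei per area and check that a parallel coverslip is largely negative for α-smooth muscle actin (α-SMA). Vehicle controls should answer 100 nM angiotensin II with a brief peak in Ca²⁺-free buffer, followed by a smaller, sustained rise in 2 mM Ca²⁺. Match density and culture age across concentrations.

If entry remains absent, recheck density and α-SMA, remembering that TGF-β weakens responses even in dense cultures. The density target rests on limited evidence, so test several densities under your own conditions if needed.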